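Copying RNA into DNA can be used to estimate how many molecules carry a mark called m1A, because the mark makes the enzyme stall or err. Short synthetic standards stall it efficiently. Some natural sites let it through more often, possibly owing to folding, so the standards' calibration understates their methylation.

Now take a plastic. To calculate the crystallinity of poly(lactic acid) from its melting heat, you must know its crystal form. Pure material follows a handy temperature rule, but plasticiser changes which form grows, and the rule then inflates your answer. Each time, we have treated one material's habits as universal.

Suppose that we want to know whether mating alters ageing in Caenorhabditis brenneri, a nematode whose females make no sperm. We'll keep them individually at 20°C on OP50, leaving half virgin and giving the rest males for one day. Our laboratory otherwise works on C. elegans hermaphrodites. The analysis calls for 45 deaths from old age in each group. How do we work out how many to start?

You need a conversion factor, and the one within reach was measured on something else. Use it, and your forecast will describe that something else. The hermaphrodite is our synthetic standard, our pure plastic. It says that nine in ten will count, and if females fall short, months of scoring may settle nothing.

We have grounds to suspect that they will. When C. elegans lacks sperm, over half of virgins can be lost to the gut extruding through the vulva. You might have bet on their crawling up the wall and drying, but that takes about 1%. Mate them for a day and rupture nearly vanishes, yet half can be lost to eggs hatching inside.

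Laboratories don't all agree, and ours is another species, so measure it. Follow pilot groups until every animal is dead, noting each cause. Pencil in 40–45% retention, about 110 per group plus spares for failed matings, and then divide 45 by the retention you actually find.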